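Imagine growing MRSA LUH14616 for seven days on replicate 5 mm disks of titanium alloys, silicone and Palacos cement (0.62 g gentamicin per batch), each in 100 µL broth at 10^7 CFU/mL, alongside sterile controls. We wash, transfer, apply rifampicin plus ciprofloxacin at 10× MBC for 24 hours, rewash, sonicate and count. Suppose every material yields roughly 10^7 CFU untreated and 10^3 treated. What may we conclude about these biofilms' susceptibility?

The fall from 10^7 to 10^3 CFU is about four logs on each material. Gentamicin leaching into only 100 µL could, in principle, suppress growth on the cement and make its low treated count misleading. That would require untreated cement to carry substantially fewer bacteria, yet it yields the same 10^7 as titanium and silicone. Residual gentamicin might also assist the treatment, but there is no extra killing on cement to explain.

Carryover of rifampicin and ciprofloxacin could depress colony counts. However, rewashing, dilution into sonication fluid and plating should reduce free drug far below the treatment concentration. Carryover is unlikely to manufacture the same four-log fall on materials that retain drugs so differently.

These seven-day biofilms are therefore substantially and similarly susceptible on all the tested materials: 24 hours of rifampicin plus ciprofloxacin at 10× MBC reduces recoverable bacteria by about 99.99%, without eradicating them. The gentamicin cement shows no evident advantage for this strain under these conditions. The roughly 1,000 survivors per disk are consistent with a tolerant or persister fraction, although calling them persisters would require showing that their regrown progeny remain susceptible.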